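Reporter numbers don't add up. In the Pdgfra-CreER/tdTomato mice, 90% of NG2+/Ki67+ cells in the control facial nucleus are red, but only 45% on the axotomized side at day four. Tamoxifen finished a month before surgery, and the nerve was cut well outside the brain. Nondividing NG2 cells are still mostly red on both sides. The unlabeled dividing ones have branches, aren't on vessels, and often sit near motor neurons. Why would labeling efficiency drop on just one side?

Labeling efficiency probably hasn't dropped. The extra dividing cells are most likely microglia that have switched on NG2. Facial axotomy triggers a burst of microglial division around days two to four, and these cells gather around the injured motor neurons. They weren't expressing Pdgfra when you gave tamoxifen, so they enlarge your denominator without being red. Doubling the NG2+/Ki67+ pool that way would take 90% to exactly 45%.

The possibilities, likeliest first, are:

1. Activated microglia are expressing NG2. They will be Iba1+ and PU.1+ but Sox10 negative. Defining OPCs by Sox10 together with NG2 or PDGFRα removes them from the count.

2. Dividing microglia only look NG2+ because OPC processes run against them. Check confocal stacks at steps of 1 µm or less, and require NG2 to outline the cell body containing the Ki67+ nucleus.

3. Unrecombined OPCs have expanded preferentially. This is much less likely, since they would have to far outdivide their red neighbors. They would be Sox10+/PDGFRα+, and you would need to count OPCs by those markers regardless of color.

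The quickest test is to stain spare sections for NG2, Ki67 and Iba1 alongside native tdTomato, swapping Iba1 for Sox10 on adjacent sections. If crowding around the neurons makes Iba1 hard to assign, use PU.1, which is nuclear and easy to match to Ki67. Heat retrieval can quench tdTomato, so add anti-RFP if you need that step.

Meanwhile, convert your existing counts to red and non-red NG2+/Ki67+ cells per mm² on each side. Steady or increased red counts with a jump in non-red cells would support dilution. Report the OPC response as the Ki67+ fraction of red, PDGFRα+ cells.

If the stains remain ambiguous, label microglia in a separate Cx3cr1-CreER reporter cohort, waiting about four weeks after tamoxifen for labeled monocytes to turn over. Nothing here calls for changing your current tamoxifen regimen.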